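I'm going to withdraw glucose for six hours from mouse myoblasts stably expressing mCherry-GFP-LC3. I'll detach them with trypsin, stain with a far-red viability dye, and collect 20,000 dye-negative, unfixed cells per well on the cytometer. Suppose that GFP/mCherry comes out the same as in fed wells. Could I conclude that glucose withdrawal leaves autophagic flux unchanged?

The usual objection would be that dead cells are muddying the fluorescence, but your viability gate excludes them. What concerns me is that the conclusion treats a biological readout as a fixed ruler. Whenever the ruler can change as well, a flat ratio may mean either that nothing moved or that both terms moved together.

Virologists run into a related difficulty when they divide entry signals by that of a supposedly universal control protein. Some cell lines resist the control, probably by blocking its particular route, and their scores rise for reasons unrelated to the protein under test.

Your ruler is mCherry, which is degraded in the same lysosomes that quench GFP. Losing it would hold the ratio up, and you could dismiss a real response.

So that result alone wouldn't support your conclusion. Within six hours, mCherry loss can come close to GFP loss. The evidence is mixed across labs and may not carry over to myoblasts, so test it by plotting each channel at several times. Withdraw glucose in parallel from myoblasts expressing mCherry-GFP without LC3, to capture nonspecific dimming. In each channel, take the deprived-to-fed fold change in the LC3 line, divide by that in the control, and subtract from one. GFP then scores autolysosome formation, and mCherry scores degradation. Report no detectable change only if both stay within fed-well variation over at least three independent experiments.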